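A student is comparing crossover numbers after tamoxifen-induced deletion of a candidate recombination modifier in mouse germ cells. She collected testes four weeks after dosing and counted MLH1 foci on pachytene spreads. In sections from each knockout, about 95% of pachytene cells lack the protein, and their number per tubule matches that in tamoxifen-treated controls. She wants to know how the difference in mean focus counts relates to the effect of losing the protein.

Suppose normal cells average m foci, protein loss adds d, and a fraction f is negative. Knockouts average (1 − f)m + f(m + d), so the difference from controls is fd.

Late collection shrinks f when deficient cells die unreplaced and undeleted cells take over. Here, pachytene numbers are normal and f is 0.95, so the deficient population is intact and the four-week samples are suitable.

She should average foci within each mouse and compare genotypes using mice as replicates. The difference closely estimates d, and dividing by 0.95 corrects the slight dilution.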